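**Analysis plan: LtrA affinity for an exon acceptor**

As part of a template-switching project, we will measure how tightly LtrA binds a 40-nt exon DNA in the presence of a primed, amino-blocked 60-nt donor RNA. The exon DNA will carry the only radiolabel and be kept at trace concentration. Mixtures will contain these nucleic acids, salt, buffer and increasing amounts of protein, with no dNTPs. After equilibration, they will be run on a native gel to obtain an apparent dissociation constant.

We will use standard gel-shift analysis. Band identity needs extra care when LtrA extends a labeled primer and switching is inferred from cDNA length, because the enzyme can jump to another blocked donor and make products about as long as the intended one. Here no cDNA can form without dNTPs, and every visible band contains the labeled exon. A lane without acceptor would show nothing, and there are no junctions to sequence.

For each protein concentration, we will measure free and shifted exon DNA, subtract local gel background, and calculate the fraction bound as shifted/(shifted + free). A lane without protein will mark the position of free DNA.

We will fit fraction bound = Bmax × [LtrA]/(Kd + [LtrA]), where Bmax is the plateau, provided that protein is in ample excess over the nucleic acids that bind it. The donor concentration will stay fixed throughout the titration. We will read the shifted signal as bound acceptor and report the fitted Kd as the apparent affinity under these conditions.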